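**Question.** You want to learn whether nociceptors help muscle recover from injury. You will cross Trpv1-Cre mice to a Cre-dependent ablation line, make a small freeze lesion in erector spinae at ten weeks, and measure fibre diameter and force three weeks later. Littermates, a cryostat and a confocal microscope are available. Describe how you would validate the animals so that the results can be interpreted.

**Model answer.** The design equates a cell type with everything that one genetic test selects. Such equations rest on the cases originally surveyed, and new territory may contain other matches. In Arctic seawater, primers regarded as specific to one diatom genus also amplify another, inflating the species count.

The new territory here is back muscle, together with the developmental history of its nerves. If other afferents are ablated, an effect on recovery could be wrongly assigned to nociceptors.

Some embryonic proprioceptors express Trpv1, so the driver recombines in neurons supplying back muscles and contacting the median motor column. Proprioceptors differ molecularly by target, which makes a normal leg uninformative. Back types form roughly 10% of L3–L4 proprioceptors but 60% at mid-thoracic levels. If half died, counts would fall by only 5% in the former and 30% in the latter.

I would therefore compare uninjured ablated mice with littermates, counting parvalbumin neurons separately at T6–T9 and L3–L4. I would stain erector spinae and a leg muscle for VGLUT1 and neurofilament, reporting absolute numbers of innervated spindles and tendon organs. I would also compare median and lateral column boutons.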